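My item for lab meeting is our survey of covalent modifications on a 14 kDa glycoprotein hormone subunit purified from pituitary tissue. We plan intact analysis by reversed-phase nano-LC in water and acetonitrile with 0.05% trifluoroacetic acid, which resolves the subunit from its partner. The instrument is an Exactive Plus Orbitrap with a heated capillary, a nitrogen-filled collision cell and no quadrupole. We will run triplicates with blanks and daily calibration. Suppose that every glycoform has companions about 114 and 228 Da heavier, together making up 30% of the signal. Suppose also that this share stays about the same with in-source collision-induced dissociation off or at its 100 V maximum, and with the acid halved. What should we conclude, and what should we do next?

The companions form a ladder with a step of about 114 Da on every glycoform. Trifluoroacetic acid has that mass and readily adducts to proteins. Covalent candidates include a diglycine remnant, an extra asparagine and glutarylation, all within about 0.05 Da of it. That difference is under 4 ppm at 14 kDa, so an approximate intact mass cannot choose among them.

Glycan heterogeneity fits poorly because no common sugar residue weighs 114 Da. Diglycine remnants normally arise from tryptic digestion, which is absent here. Ragged termini would require two successive residues of that mass. A repeated acylation remains possible, but a uniform ladder matching the mobile-phase acid favours adduction. Blanks cannot exclude this, since they contain no protein to carry it, and triplicates would simply reproduce it.

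The apparent case for covalency rests on the two unchanged results. Halving the acid still leaves about 3 mM, a vast excess over protein, and evaporating droplets concentrate it further. A saturated association need not respond.

Survival at 100 V is persuasive only if the adducted ions actually receive enough energy. The maximum setting is an instrument limit, and a large ion spreads energy over many vibrations while holding trifluoroacetate tightly at basic sites. Ions may also still be shedding solvent in that region, or could pick up acid vapour downstream of it. Neither explanation is established, but a completely flat response gives no evidence that this activation was effective. The collision cell offers separate activation later in the ion path. Lacking a quadrupole does not prevent its use, because all ions can be activated together and chromatography already separates the subunits.

The companions are probably trifluoroacetic acid adducts and should not be reported as a 30% covalent modification. The next step is to ramp all-ion collision-cell energy below the onset of glycan fragmentation, looking for the ladder to collapse into its parent peaks. A run on a flushed system with difluoroacetic acid should then settle the assignment: adducts will vanish or move to 96 Da spacing, whereas covalent additions will remain at 114 Da.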